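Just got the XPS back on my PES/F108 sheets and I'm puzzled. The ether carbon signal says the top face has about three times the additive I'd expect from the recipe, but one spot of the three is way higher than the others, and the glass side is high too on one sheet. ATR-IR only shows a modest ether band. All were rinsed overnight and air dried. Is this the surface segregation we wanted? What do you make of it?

Probably yes, but I suspect some loose F108 is sitting on top of the segregated layer. Threefold enrichment is quite plausible, and the modest IR band fits, because XPS sees the outer 10 nm or less while ATR averages over roughly a micron. The patchiness is what I'd question. An overnight soak can leave free F108 in the pores, which moves to the faces during drying and concentrates where the last droplets sat. That could explain both the hot spot and the one high glass side, although the underside can also enrich when water gets beneath the film.

The quickest test is to split a sheet, keep half as it is, and wash the other half in stirred water at about 40 °C for two days with several changes. Dry it hanging vertically, then measure five spots per face, ideally on two or three sheets. If the high values fall and settle at a common level above the recipe value, you have retained surface enrichment. If everything falls to the bulk level or below, it was mostly deposit.

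Should the scatter survive washing, uneven formation is next on my list, so check that the dope is clear and fix the humidity, air time and immersion speed. Contamination is the other candidate. Look in your existing survey scans for silicon, sodium or nitrogen, and run a plain PES sheet through the same handling in separate glassware.

That control also matters for the calculation, since PES has its own carbon bonded to oxygen, which overlaps the F108 peak and inflates the estimate unless subtracted. Make sure your expected value is based on solids only, and check sulfur, which comes only from PES and should drop wherever F108 is high.

Until then, report the spots individually. If instrument time is scarce, captive bubble contact angles before and after washing make a useful screen, and a BSA fouling comparison will show whether the surface does its job.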